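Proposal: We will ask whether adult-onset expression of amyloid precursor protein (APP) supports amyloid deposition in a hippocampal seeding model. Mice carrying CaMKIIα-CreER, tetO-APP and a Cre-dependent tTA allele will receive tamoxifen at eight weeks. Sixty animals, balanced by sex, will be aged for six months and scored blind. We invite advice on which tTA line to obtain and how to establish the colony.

Review: The open choice concerns an intermediate on which everything downstream depends. Such parts tend to be selected for strength in a convenient assay, but that ranking may not survive a change of partners, and a break anywhere in a cascade can abolish its product.

You will probably be drawn to ztTA, which has the CAG promoter and the advantage with a fluorescent reporter. Should it fail to activate your responder, six months of ageing would end in clean sections, which you might read as resistance of the adult brain to seeding.

That risk is real. With your driver and tetO-APP, ztTA can produce no detectable cortical transgene. ROSA-LNL-tTA, relying on the endogenous promoter alone, gives two to three times normal APP in cortex and hippocampus, which may well suit seeding. The difference is unexplained and rests on limited evidence, but I would name ROSA-LNL-tTA in the proposal.

Please also add a milestone ahead of the sixty animals. Breed about four each of nontransgenic, responder-only and converter-plus-responder mice, and of triples with and without tamoxifen. Harvest two weeks after induction. Confirm human APP with 6E10 and a positive lysate, measure total APP with Y188, and make expansion conditional on roughly twofold expression or better in hippocampus.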